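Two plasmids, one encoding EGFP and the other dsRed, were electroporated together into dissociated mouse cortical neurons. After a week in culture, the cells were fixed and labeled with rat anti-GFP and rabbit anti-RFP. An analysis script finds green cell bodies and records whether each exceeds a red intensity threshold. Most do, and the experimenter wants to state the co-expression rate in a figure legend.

Quoting the script's percentage could credit neurons with a plasmid they never expressed. Rabbit anti-RFP sometimes detects EGFP too. That adds red to green cells while leaving dsRed-only cells looking perfectly normal.

To remove the contribution, follow the green cells that remain red-negative. If the true co-expression rate is p, a share 1 − p lacks dsRed. If such cells stain falsely with probability c, a share 1 − c of them escapes. Provided all real dsRed is detected, the apparent rate f satisfies

1 − f = (1 − p)(1 − c), so p = (f − c)/(1 − c).

Hypothetically, 85% overlap means 85% co-expression when c is zero, but only 40% when c is 0.75. The experimental images cannot distinguish these cases.

Obtain c by running the unchanged script on EGFP-only neurons with similar expression, stained with every antibody and imaged identically. Check red sensitivity on dsRed-only neurons. Never borrow c, since many antibodies are specific and the cross-reaction has only qualitative support. If c is near one, small errors overwhelm the estimate, so stain fresh coverslips with another anti-RFP and validate again.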